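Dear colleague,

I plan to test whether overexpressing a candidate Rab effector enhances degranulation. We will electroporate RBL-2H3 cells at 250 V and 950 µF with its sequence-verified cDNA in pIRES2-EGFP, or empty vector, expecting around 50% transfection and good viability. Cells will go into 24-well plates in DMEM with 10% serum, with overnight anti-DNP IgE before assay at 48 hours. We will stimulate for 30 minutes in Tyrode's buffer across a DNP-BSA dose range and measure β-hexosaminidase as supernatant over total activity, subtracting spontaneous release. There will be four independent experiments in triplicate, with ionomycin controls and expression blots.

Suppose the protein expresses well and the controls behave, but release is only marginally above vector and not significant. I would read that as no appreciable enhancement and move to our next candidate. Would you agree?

Before dropping this candidate, let's work out which cells contribute to the measurement. Electroporation stress and EGFP could both affect secretion, but the empty vector shares them, and the cells have 48 hours to recover. The antigen range guards against a ceiling hiding enhancement, while dividing by total activity handles differences in cell number. None of those worries me much.

The difficulty is that every cell contributes β-hexosaminidase, while only about half receive the construct. Having the same untransfected fraction in both arms does not remove its influence, because it pulls the two results together. As a rough illustration, suppose vector cells release 30% and our effector raises that to 39% in expressing cells. The well reads about 34.5%, so a worthwhile enhancement becomes a gap of four or five points. With four experiments and ordinary variation in RBL responsiveness, that could easily be the marginal, nonsignificant increase you describe.

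Could we simply double the observed difference? That assumes transfected and untransfected cells store and release comparable amounts of enzyme, and that every transfected cell makes enough effector to matter. Transient expression is very uneven, and cells taking up the most DNA may secrete less well, so the dilution could exceed twofold. A strong blot does not settle this, because a minority of cells can supply most of the band. Ionomycin shows that the population can secrete, but its response is averaged over the same mixture.

I would therefore not yet read this as no appreciable enhancement. I am confident that dilution creates a real risk of a false negative, though that does not mean the candidate works. The one change I would make is to sort EGFP-positive cells from both arms, using comparable gates, and let them recover before sensitising them and running the same assay. If release in those enriched populations still sits close enough to vector to exclude an increase you would care about, we can reasonably move on.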